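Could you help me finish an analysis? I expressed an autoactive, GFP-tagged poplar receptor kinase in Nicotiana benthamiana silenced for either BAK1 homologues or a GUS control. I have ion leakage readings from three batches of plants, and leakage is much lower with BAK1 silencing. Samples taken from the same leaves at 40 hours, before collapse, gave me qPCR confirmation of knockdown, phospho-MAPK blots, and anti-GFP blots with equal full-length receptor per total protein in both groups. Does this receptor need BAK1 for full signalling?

You can compare the silenced and control plants directly. That comparison becomes ambiguous when removing a co-receptor also lowers the amount of receptor, as happens with SOBIR1, because a shortage of receptor could explain the weaker response. Your anti-GFP blots show equal receptor in the very leaves you assayed, so the ordinary analysis is appropriate.

1. Summarise the knockdown. Normalise BAK1 transcripts to your reference genes and express them relative to the GUS controls from the same batch.

2. Calculate leakage for each sample. If you measured total conductivity after boiling, subtract the water blank from both readings and use 100 × sample conductivity / total conductivity. Otherwise, use blank-corrected conductivity from equal leaf areas in equal volumes.

3. Average the samples within each plant. Silencing was applied to whole plants, so discs from one plant are not independent replicates.

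4. Fit a linear model with silencing treatment as the factor of interest and batch as a block. Inspect the residuals, then report the treatment difference with its 95% confidence interval. Plot individual plants by batch so that readers can judge consistency.

5. Quantify the phospho-MAPK bands from unsaturated exposures, divide by the loading signal, and analyse the log ratios with the same model. A decrease would show that the defect affects signalling before the tissue dies.

6. Present the receptor blot alongside the leakage and MAPK results, stating the harvest time.

7. Compare your silencing fragment with the other SERK transcripts. If it could target close relatives, word the conclusion to include them.

If the reduction holds across batches, conclude that the silenced BAK1 homologues are needed for the full response to this receptor when it is overexpressed in N. benthamiana. Whether BAK1 phosphorylates it directly remains a separate question.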